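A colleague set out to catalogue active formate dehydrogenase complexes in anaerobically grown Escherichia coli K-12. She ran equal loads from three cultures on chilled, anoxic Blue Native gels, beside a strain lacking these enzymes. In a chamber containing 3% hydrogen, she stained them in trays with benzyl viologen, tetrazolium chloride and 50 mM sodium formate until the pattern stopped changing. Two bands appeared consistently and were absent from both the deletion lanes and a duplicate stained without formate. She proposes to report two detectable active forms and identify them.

Her approach is sound, and she should proceed. Chamber staining becomes a problem when the enzymes being counted are hydrogenases. A few percent hydrogen then supplies only around 30 µM substrate, which can leave an important complex unseen, so an inventory calls for a sealed vessel of pure hydrogen. Here the electron donor is formate, dissolved at 50 mM. The chamber's hydrogen level does not limit that supply, and pure hydrogen would only encourage unrelated hydrogenase bands.

The remaining work follows the ordinary course.

1. She should confirm from her photographs that the gels and controls developed for the same time, and use the final images for scoring.

2. She should retain only bands that require both formate and the formate dehydrogenase genes. Her two bands meet these conditions. The duplicate without formate also rules out staining driven by chamber hydrogen alone.

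3. She should plot log marker mass against migration distance and name each band by its apparent mass, bearing in mind that bound detergent and lipid affect membrane complexes.

4. She should excise both bands, together with the corresponding regions of a deletion lane, and submit them for mass spectrometry.

5. She should propose compositions by comparing each apparent mass with the summed masses of the detected subunits, allowing more than one copy. These assignments should be described as probable, since separate complexes can share a position and small subunits can be overlooked.

6. She should report the load, dye, formate concentration and staining time alongside the images, and state that both bands occurred in every culture.

Her wording of two detectable active forms fits the evidence. The usual qualifications apply, since some subcomplexes can form during electrophoresis and a gel stain does not measure activity in living cells. There is no reason to repeat the staining under a different gas.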